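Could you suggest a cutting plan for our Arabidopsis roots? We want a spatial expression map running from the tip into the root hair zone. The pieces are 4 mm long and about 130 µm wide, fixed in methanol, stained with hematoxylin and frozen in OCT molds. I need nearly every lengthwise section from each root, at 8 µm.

Re-embed each root on a surface the blade has already cut. Roots can freeze tilted, which aligning the block face cannot correct, and at 2° yours would give no full-length sections.

Freeze plain OCT on the chuck, section it flat, lock the head angle and mark the chuck's rotation. Keeping the root cold, remove its old OCT and lay it down with its whole length touching the bed. Cover with chilled OCT and freeze immediately. Retract the head, reseat at the mark, equilibrate and cut. Check RNA integrity on re-embedded spares first.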